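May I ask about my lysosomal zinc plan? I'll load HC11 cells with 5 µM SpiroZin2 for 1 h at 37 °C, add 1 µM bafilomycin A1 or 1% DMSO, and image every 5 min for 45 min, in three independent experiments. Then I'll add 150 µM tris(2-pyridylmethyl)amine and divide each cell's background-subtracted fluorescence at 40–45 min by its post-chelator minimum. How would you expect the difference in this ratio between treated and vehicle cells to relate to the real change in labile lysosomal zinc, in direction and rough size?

I start with what the ratio removes. Fluorescence depends on both the amount of dye and its zinc occupancy, so dividing by the same cell's chelated signal largely cancels loading and lysosome abundance. Tris(2-pyridylmethyl)amine is membrane-permeant and binds zinc tightly, so 150 µM should give a usable minimum in both groups.

My first worry is that bafilomycin will raise lysosomal pH from roughly 4.5–5 towards 6–7. With many fluorescein-based sensors, that could change brightness enough to imitate a zinc response. SpiroZin2, however, reports through zinc-induced opening of a spirobenzopyran and was designed to be largely insensitive to pH across this range. The minimum is also taken at the raised pH, so any effect that scales bound and free dye equally cancels. A false result would need a selective change in zinc affinity or in one form's brightness, which I would expect to matter only for a very small difference.

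I also wonder whether alkalinisation could release dye trapped as a weak base. Loss before 40 minutes would lower both numerator and denominator and mostly cancel. It would mislead if much dye escaped during chelation, or if enough moved into the cytosol to dominate the signal. The images should reveal either, and persistent puncta with a stable minimum would settle it.

Finally, I consider the scale. The ratio is one at zero zinc and rises towards a ceiling, so well below saturation it is the ratio minus one that is proportional to zinc.

I would expect the difference to follow the real change in direction and to be a fair semiquantitative guide to its size, with matching ratios meaning little change. For illustration, 2.0 in vehicle and 1.5 after bafilomycin would suggest roughly half as much labile zinc, or a larger fall if the dye is near saturation. Absolute concentrations would need a zinc-saturated calibration.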